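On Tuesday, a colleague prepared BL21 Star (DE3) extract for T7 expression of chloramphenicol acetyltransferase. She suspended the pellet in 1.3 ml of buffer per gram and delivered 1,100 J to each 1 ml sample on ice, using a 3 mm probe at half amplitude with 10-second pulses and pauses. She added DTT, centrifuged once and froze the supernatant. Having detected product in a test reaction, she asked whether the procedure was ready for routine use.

The yield from an extract reflects both how hard the cells were broken and how the lysate was handled afterward. Direct freezing suits BL21 Star lysed near 540 J/ml under these conditions. Her 1,100 J/ml is about double that, enough to depress activity and make a run-off incubation worthwhile. Detecting product does not reveal how much yield she has given up.

Before adopting the procedure, she should prepare fresh lysates at both doses, add DTT to 3 mM, and clarify them at 12,000 × g for 10 minutes at 4°C. Half of each supernatant should be frozen at once. The rest should sit at 37°C for an hour and be spun again before freezing. Triplicate 20-hour reactions at 30°C will let her compare soluble enzyme across all four.

Run-off should help at the higher dose, although limited evidence makes the gain hard to predict. The lower dose without it will probably be best. Her written procedure should specify energy and incubation as a pair.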